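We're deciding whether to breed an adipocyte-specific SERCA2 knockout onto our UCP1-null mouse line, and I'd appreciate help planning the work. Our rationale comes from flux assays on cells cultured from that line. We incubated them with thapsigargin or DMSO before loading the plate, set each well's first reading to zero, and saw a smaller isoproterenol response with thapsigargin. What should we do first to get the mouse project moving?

Your first reading was taken with thapsigargin already present. The drug can elevate resting oxygen consumption, so zeroing there can make identical peaks look different. Your reason for breeding could disappear with one more assay.

Repeat it with the drug injected during the run. Collect untreated readings, an hour of readings in drug or DMSO, and the isoproterenol peak. Compare peak minus untreated rate between groups. If thapsigargin lowers that quantity without toxicity, confirm by SERCA2 knockdown and then plan the cross. If only the step from the post-drug level shrinks, this assay gives no grounds for breeding.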